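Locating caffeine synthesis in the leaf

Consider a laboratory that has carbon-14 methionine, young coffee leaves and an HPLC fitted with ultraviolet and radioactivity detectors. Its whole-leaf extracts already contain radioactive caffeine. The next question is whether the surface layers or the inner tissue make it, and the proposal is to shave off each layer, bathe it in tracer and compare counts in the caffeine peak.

The layers should stay together until labeling ends. Counts record only the product that a tissue retains, and an isolated producer may retain very little. Lupin epidermis loses almost its entire alkaloid store within hours in medium. Coffee may differ, so compare caffeine content before and after bathing before trusting any isolated layer.

Feed tracer continuously through the petioles of whole detached leaves, alongside unlabeled controls. Collect at least three leaves at each of several times over a day, including early ones. Because coffee peels poorly, freeze the leaves at harvest and separate the layers by laser microdissection.

For each layer, measure radioactive methionine, radioactive caffeine and total caffeine per amount of tissue. Specific activity, which is caffeine radioactivity divided by total caffeine, takes the place of percent labeling. A source tends to lead in both radioactive caffeine and specific activity, although a large existing store lowers the latter. Check whether better methionine delivery explains the lead. Finally, locate caffeine synthase expression in fresh tissue, since rapid import can resemble synthesis.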